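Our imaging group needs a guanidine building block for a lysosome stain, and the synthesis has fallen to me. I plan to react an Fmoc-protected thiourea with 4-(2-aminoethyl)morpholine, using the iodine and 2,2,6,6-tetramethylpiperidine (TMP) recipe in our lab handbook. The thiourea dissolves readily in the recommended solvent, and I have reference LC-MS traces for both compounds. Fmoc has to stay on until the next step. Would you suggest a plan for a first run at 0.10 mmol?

Your handbook recipe is the right place to begin. The word morpholine deserves a second look, because a free morpholino NH is a secondary amine, and TMP competes with it for the carbodiimide intermediate. That situation calls for excess N-ethylmorpholine as the base. In your reagent, however, the ring nitrogen is already alkylated and cannot form a stable guanidine. Coupling takes place at the primary amine on the side chain, and TMP serves well for primary amines.

Scale the recipe to 0.10 mmol of thiourea, retaining its reagent ratios and addition order. Use dry glassware and solvent. Take aliquots at roughly 15, 30 and 60 minutes, and carry on if thiourea persists. Then apply your standard workup and purification.

To calculate the target's neutral mass, add the thiourea and amine masses and subtract 33.99 Da. Check that this species grows as the thiourea fades. A peak 15.98 Da lighter than the thiourea points to moisture, while one 222.07 Da lighter than the target indicates Fmoc cleavage. Once NMR confirms the isolated compound, scale up.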